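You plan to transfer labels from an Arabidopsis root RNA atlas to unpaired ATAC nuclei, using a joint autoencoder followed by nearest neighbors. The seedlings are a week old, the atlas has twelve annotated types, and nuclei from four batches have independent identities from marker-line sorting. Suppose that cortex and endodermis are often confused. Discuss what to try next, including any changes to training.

The obvious change is to teach the encoder the atlas types, but this optimizes the source of the labels when success is measured at their destination. Classes can move apart in the source while the datasets lose contact, probably because the destination doesn't express the same differences. Cortex and endodermis would then look resolved in RNA, with their nuclei as confused as before, or more so.

In mammalian data, an added RNA classifier usually fails to raise accuracy, and lowers it for GLUE. Roots may well behave similarly, so keep unsupervised training as the baseline. First use the sorted nuclei diagnostically, dropping unshared types, matching proportions, and checking how well expression correlates with gene activity. If supervision is still wanted, compare it with a zero-weight control under the same seeds and readout. Select the weight on two batches, and accept it only if balanced ATAC accuracy in the remaining two improves beyond the variation between runs.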